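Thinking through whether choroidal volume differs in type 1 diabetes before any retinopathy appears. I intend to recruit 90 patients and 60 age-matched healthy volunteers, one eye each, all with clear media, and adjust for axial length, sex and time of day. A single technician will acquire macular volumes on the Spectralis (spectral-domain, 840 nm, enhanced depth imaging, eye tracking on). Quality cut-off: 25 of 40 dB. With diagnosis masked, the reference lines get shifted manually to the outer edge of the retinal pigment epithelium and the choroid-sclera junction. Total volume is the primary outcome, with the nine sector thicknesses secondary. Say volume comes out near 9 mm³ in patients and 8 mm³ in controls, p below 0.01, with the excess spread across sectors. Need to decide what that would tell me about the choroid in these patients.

Over the standard 6 mm grid, about 28 mm², an extra 1 mm³ corresponds to roughly 35 µm of mean thickness, or 12%. Any error that fails to cancel between groups must approach that size.

Optical scaling is one candidate, because diabetes can alter the lens. Explaining the volume through lateral magnification would require about a 6% linear error, which is implausible after axial length adjustment and would not similarly raise sector thicknesses. The assumed tissue refractive index could differ only far too little to matter.

Boundary visibility is another candidate, since the choroid-sclera junction fades with depth, and masking cannot remove that bias. However, clear media, enhanced depth imaging and a common quality threshold make a systematic 35 µm discrepancy unlikely. Losing the deep boundary would more probably underestimate the thicker choroids and shrink the difference.

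The result would therefore support a diffusely thicker macular choroid, with about 12% more volume, in patients with type 1 diabetes before visible retinopathy, provided that its absence is confirmed at enrolment. It would not identify whether vessels or stroma account for the excess, nor establish greater blood flow or predict later retinopathy.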